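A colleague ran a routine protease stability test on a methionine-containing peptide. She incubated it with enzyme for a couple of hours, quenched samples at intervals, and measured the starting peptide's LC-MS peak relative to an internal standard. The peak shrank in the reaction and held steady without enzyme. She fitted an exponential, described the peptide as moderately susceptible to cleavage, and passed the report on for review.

The report does not yet demonstrate cleavage. Oxidation also shrinks that peak, sometimes by almost half over such an incubation, while leaving the chain full length. Her control cannot exclude it, since limited evidence suggests that oxidation varies with the enzyme preparation.

She should rerun every sample, also recording ions 16/z and 32/z above the original m/z, where z is the charge. She should then add all oxidized areas to the unmodified area, divide by the internal standard, and compare with time zero. Her conclusion stands if this combined signal falls and fragments accumulate.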